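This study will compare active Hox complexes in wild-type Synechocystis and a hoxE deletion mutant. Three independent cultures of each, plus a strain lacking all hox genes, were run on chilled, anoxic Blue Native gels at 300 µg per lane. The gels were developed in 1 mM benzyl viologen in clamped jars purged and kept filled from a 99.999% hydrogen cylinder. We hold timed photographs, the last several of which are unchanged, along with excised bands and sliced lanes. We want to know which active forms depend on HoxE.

Band counts can mislead when gels develop in anaerobic chamber gas, because a few percent hydrogen may leave even a major complex unstained. These jars held essentially pure hydrogen, giving about 0.8 mM in solution throughout development. That shortage is absent, so we will score the existing photographs as usual, without restaining.

1. We will use the final photograph of each gel, since the unchanged images show that new bands had stopped appearing.

2. We will exclude any band that also occurs in the strain lacking all hox genes. All remaining bands, including faint ones, will enter the inventory.

3. We will estimate apparent masses from a plot of log marker mass against migration distance, and label each band by that mass.

4. We will score each band as present or absent in every culture. A form will be called dependent on HoxE for its activity if it appears consistently in the wild type and never in the mutant. Inconsistent bands will be reported as unresolved, and bands unique to the mutant will be listed separately.

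5. We will identify proteins in the excised bands by mass spectrometry and compare apparent masses with summed subunit masses, allowing repeated subunits. Compositions will remain provisional, because active and inactive complexes can migrate together and small subunits can go undetected.

6. We will plot each Hox subunit's distribution along the sliced lanes. A lost band accompanied by a shift of its subunits will support altered assembly. A loss without a shift will be reported as a change in staining with no detectable change in assembly.

The final table will give each band's mass, occurrence and probable composition. It will describe forms capable of activity, noting that some subcomplexes may arise during electrophoresis and that activity inside cells is a separate question.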